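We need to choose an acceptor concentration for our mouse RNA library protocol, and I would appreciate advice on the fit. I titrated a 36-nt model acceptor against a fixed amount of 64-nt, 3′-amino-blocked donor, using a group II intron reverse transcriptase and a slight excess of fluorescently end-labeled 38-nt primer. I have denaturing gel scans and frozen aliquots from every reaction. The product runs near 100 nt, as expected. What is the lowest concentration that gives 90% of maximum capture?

Most people would plot the fraction of signal in the longer bands against concentration and fit a saturation curve. That curve may describe several reactions at once. The enzyme can jump into another donor, internally or at its end, despite the block. Your free primer may also initiate at a donor end, giving about 102 nt without any switch. Because donor and acceptor compete, the unwanted share can change along the titration, and subtracting one baseline is only approximate.

Establish the acceptor-containing share at each concentration before fitting.

1. Run the reactions beside no-acceptor and primer-plus-acceptor controls. Look near both 100 and 128 nt in the no-acceptor lane, and check for unannealed primer on a native gel.
2. Measure U, the complete 64-nt copy plus its non-templated extension band. Omit primer and partial copies.
3. Split all longer material into size regions and record each intensity, I. Do not divide by length.
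4. Cut out and sequence each region, amplifying in a way that needs no acceptor sequence. This is the decisive step, and an acceptor-specific PCR primer would hide the very molecules you need to count. Around 100 independent reads per region give fractions to roughly ten percentage points.
5. Score c, the fraction of reads beginning with a properly primed, finished donor copy. Score a, the fraction of all reads in which such a copy continues into acceptor. Allow a few extra junction nucleotides, count each molecule once, and state whether acceptor reached after a second donor counts.
6. Calculate percent capture = 100 × Σ(I × a) / [U + Σ(I × c)].
7. Fit these values against concentration and read off where the curve reaches 90% of its plateau.

Evidence for mixed bands comes from one enzyme, the formula is unvalidated, and amplification can skew the fractions. Check for rough agreement between the inferred donor-derived signal and your no-acceptor lane. If both show negligible side products, you can fit the gel intensities directly.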